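Mouse fibroblasts immortalised with large T protein can stop dividing after severe, sustained DNA damage, and switch on targets of the damage regulator p53. Large T is supposed to have silenced p53, but probably only restrains it, leaving enough for a strong signal to rouse.

In flies, a classic deletion supposedly eliminates Draper, a receptor for clearing pruned nerve branches. Some protein remains, and probably explains why pruning mostly succeeds. A true null disrupts it consistently.

In both, a label promises zero, while the remainder still matters.

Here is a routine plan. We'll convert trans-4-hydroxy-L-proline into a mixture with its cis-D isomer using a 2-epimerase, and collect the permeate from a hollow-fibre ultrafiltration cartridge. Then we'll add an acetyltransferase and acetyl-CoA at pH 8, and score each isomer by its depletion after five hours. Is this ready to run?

Our label is "enzyme-free permeate". Any epimerase in it would, like leftover Draper, go on working, shifting the rejected isomer into the accepted one. Both would score as substrates. Ultrafiltration can fail this way, though for this cartridge that is just a suspicion.

So make two additions first. Challenge the permeate with fresh trans isomer for five hours, without acetyltransferase. It should produce no extra cis isomer; if it does, remove the epimerase differently and challenge again. Then resolve and identify the acetylated products, since two falling peaks feeding one product suggest interconversion. Base your assignments on the products from material that passes the challenge.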